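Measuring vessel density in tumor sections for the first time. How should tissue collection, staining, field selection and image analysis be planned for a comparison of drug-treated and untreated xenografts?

Stain for CD31 and compare vessels per square millimeter of viable tumor, with each mouse as one replicate.

1. Plan on roughly 8 to 10 mice per group, refined by a power calculation. Harvest at the same time point, record tumor weights and code the samples for blinding.
2. Slice tumors 3 to 4 mm thick in a consistent orientation, fix in 10% neutral buffered formalin for 24 hours and embed in paraffin. Cut 4 to 5 µm sections at three well-separated levels.
3. Use an antibody validated for mouse CD31 in paraffin, because the vessels come from the host. Optimize heat retrieval on spare tissue, then stain both groups together with positive and no-primary controls. A rabbit primary avoids mouse-on-mouse background.
4. Scan whole sections, or take about ten systematically spaced 20x fields per section from a random start. Hotspot counting is more subjective and mainly suits comparison with older studies.
5. In QuPath, exclude necrosis, folds and skin, then apply one classifier throughout, checked against a few manual counts. Report vessel density, CD31 area fraction and necrotic fraction, since treatment can change each separately.

CD31 doesn't show whether vessels carry blood. If perfusion matters, inject fluorescent tomato lectin intravenously 5 to 10 minutes before euthanasia and freeze half of each tumor.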